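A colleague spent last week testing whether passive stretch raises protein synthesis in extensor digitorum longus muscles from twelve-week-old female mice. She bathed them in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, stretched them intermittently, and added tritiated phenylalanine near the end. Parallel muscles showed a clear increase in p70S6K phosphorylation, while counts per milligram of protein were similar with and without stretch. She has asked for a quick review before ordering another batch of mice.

Signaling and synthesis can come apart in an isolated muscle, depending on what it is bathed in. In her buffer, stretch can activate mTOR with no detectable gain in incorporation, whereas high-glucose DMEM supports both responses. Her blots therefore do not clear the medium, and she should replace it before enlarging the experiment.

This rests on work from one laboratory, and a small effect in buffer remains possible. DMEM has more amino acids as well as vitamins, but the ingredient that matters is unknown, so adding a single supplement is no assured fix. I suggest the following pilot.

1. Mount the muscles in DMEM containing 25 mM glucose at 37 °C, gassed with 95% O₂/5% CO₂. Set optimal length, at about 13.5 mN passive tension.
2. Allow 30 minutes of preincubation, and renew the bath every half hour throughout.
3. Give 90 minutes of intermittent 15% stretch while controls stay at optimal length.
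4. Label during the last 30 minutes in DMEM with 10 µCi/mL ³H-phenylalanine and 2.7 mM total phenylalanine, counting the 0.4 mM already present. Keep a sample of this medium.
5. Rinse three times in ice-cold PBS and homogenize in 10% trichloroacetic acid. Wash the pellet at least five times, then dissolve it for an hour in 0.15 M NaOH at 55 °C.
6. Compute synthesis as A/(B × t), with A in cpm per mg protein, B in medium cpm per nmol phenylalanine, and t equal to 0.5 hours.
7. Repeat the blots in DMEM, probing p70S6K Thr389 and 4E-BP1 Ser64 and reporting total 4E-BP1 separately. Check that 150 nM rapamycin abolishes both responses, comparing against resting muscles also given the drug.

Once she sees incorporation itself increase, the size and variance of that increase will tell her how many mice to order.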